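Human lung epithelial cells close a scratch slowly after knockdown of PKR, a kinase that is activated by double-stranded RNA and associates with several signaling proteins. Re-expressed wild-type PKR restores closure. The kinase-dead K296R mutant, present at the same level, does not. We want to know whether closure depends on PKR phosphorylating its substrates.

Rescue occurs when a construct retains everything closure needs. K296R removes catalysis and possibly also a conformation or interaction, whatever its abundance. Its failure therefore cannot identify which loss mattered. Rescue by any inactive variant, however, would argue that catalysis is unnecessary.

It follows that we should remove activity in ways unlikely to share side effects. Substitute one RNA-contacting residue in the regulatory region, and separately delete the kinase domain. Match expression, verify inactivity carefully and score closure. One inactive rescuer outweighs K296R, whereas uniform failure only makes a catalytic requirement more plausible.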